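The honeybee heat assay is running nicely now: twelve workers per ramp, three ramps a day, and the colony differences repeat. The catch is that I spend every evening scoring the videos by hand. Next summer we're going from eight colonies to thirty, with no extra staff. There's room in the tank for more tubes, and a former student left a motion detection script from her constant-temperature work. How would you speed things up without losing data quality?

I'd use the script to find each bee's approximate endpoint, then confirm it yourself from a short clip. That removes most of the viewing while keeping the endpoint that already gives you repeatable colony differences. Have it export a minute or two either side of the proposed time, with colony hidden, and widen the window whenever the collapse isn't clear.

Test it this winter on the videos you've already scored, because a script that scores early at constant temperatures can still overestimate CTmax on a water-bath ramp. Resting bees and missed faint movements can make it early, but bubbles, condensation and terminal twitches make it late, and one false detection after collapse is enough. Late is probably the greater risk with her noise threshold, though rigs differ, so check the direction against your scores. Reset the threshold from empty tubes or dead bees filmed through a whole ramp, since noise may rise as the water warms. Tune the script on some runs, then test it on about 100 bees from other days. I'd want most scores within about 0.3 °C of yours, or comfortably below your colony differences, with no bias by colony or position. If it passes, you can review just the doubtful traces, including any endpoint well after activity collapses, plus a random 10%.

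Then add tubes. Keeping the same replication over the same number of days would take 45 bees per ramp, but I'd use 30, one from each colony in random positions, and allow half as many days again. Every ramp is then a complete block, so day effects can't masquerade as colony effects. If only 15 fit, split the colonies between pairs of ramps, reshuffling each time. Keep the ramp rate unchanged, since altering it shifts CTmax.

Before the season, run a full rack with probes in central and corner tubes to check that heating stays even and on schedule, and make sure the camera still resolves every bee. Include an empty tube as a noise control. Collecting and loading will take longer, so prelabel a second rack and standardise sucrose access and waiting time.

If the script proves unreliable, score by jumping through each video in halves to bracket the collapse, then watch only that stretch and a little beyond. That alone should give you back much of your evening.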